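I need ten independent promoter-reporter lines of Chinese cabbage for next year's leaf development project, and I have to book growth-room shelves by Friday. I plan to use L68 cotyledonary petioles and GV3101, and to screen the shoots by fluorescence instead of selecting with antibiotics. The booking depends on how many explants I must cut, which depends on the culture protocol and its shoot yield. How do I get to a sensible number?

I can't budget from ordinary regeneration rates, because inoculation plus co-cultivation removes roughly one to two thirds of the shoots. With only about 2% of unselected shoots transgenic, ten lines means something like 500 shoots, and more if positives share an explant. I should settle the protocol in a pilot first.

The biggest lever comes before I cut anything. L68 seedlings raised on tenoxicam give about 40% more shoots after inoculation. My instinct would be to add a rescue compound with the bacteria or afterwards, but the same dose does nothing at those stages. Even given at germination, it won't restore the whole loss.

First, I will germinate one batch for 4–5 days on 50 µM tenoxicam and another on matching solvent. No later medium gets any.

Second, I will split each batch between GV3101 and a mock dip, keeping co-cultivation identical.

Third, I will use 4 mg/L 6-BA with 0.5 mg/L NAA for both co-cultivation and shoot induction. Auxin has to suit inoculated tissue, where this gives about a quarter more shoots than 0.2 mg/L. At 0.6 mg/L the advantage is gone. I won't stack this gain on the tenoxicam gain in my estimate, since they may not add.

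Fourth, after 25–30 days of induction, I will count all shoots and transgenic shoots, noting each one's parent explant. A tenoxicam gain only with bacteria would suggest protection from infection, while a similar gain in the mocks would suggest better regeneration generally.

Fifth, I will conservatively allow one independent line per positive explant, repeating batches until I have enough positives to compare. The explants needed equal ten divided by the independent lines per inoculated explant, plus a margin for rooting losses.

On Friday I will book pilot space. The main run gets tenoxicam at sowing if it delivers more independent lines than solvent, and I will size it from that measured rate.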